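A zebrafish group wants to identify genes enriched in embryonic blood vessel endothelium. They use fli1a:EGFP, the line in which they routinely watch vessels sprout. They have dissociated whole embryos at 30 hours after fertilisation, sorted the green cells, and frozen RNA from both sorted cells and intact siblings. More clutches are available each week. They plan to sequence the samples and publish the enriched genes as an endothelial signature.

This line was chosen for showing vessels well, yet fli1a:EGFP also labels pharyngeal arch mesenchyme and some blood cells.

**1. Why does that matter more for sorting than for imaging?**

An observer recognises vessels by shape, whereas a sorter gathers everything above a brightness threshold. Arch genes would therefore enter the signature. The fly breathless (btl) enhancer poses the same problem. It serves well for imaging trachea but also marks midline, amnioserosa, lateral ectoderm and endoderm, so subtracting only the well-known extra tissue, the midline, still leaves a mixture.

**2. What should happen before sequencing?**

First, image the exact line through whole embryos at the collection stage, using high gain, and list every labelled tissue. Next, run a small sort at several gate stringencies. Measure sorted-to-whole-embryo ratios by qPCR for an endothelial marker such as cdh5, a marker of each other labelled tissue, and a marker of a tissue seen to be dark.

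Read the ratios together. An exclusive marker is enriched by about p/f, where p and f are endothelium's shares of RNA in the sort and the embryo. Expression elsewhere lowers this, so one marker cannot establish purity. Persisting dark-tissue markers suggest carryover, which stricter gates may reduce. Most importantly, arch or blood markers rising as much as cdh5 suggest replacing the label. Try another enhancer, or require two labels that overlap only in endothelium, and validate that choice too. The size of the problem must be measured for each line.

**3. How should the finished profile be checked and described?**

Bin genes by log2 signal in steps of about 0.5. Using in situ records, count those in each bin that are endothelial, ubiquitous, expressed elsewhere or undetected, remembering that staining can miss real expression. If enrichment stays modest, call the cells reporter-positive and confirm candidates by staining. The mixture can still serve for comparing mutants with controls.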